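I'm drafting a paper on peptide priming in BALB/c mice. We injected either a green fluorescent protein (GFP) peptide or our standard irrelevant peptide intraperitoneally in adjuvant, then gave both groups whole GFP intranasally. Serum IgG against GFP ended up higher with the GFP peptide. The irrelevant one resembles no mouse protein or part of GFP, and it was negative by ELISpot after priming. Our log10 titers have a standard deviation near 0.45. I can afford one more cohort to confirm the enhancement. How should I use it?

Spend it on a design that includes mice primed with adjuvant alone. Your present data establish a difference without showing which group changed. A supposedly irrelevant peptide can pull the later titer down by around half a log, even after a clean homology search and a negative ELISpot. Repeating the same two arms would reproduce that ambiguity.

Set up four concurrent arms: GFP peptide in adjuvant, irrelevant peptide in adjuvant, adjuvant alone, and buffer. The last reveals the adjuvant's own contribution. A different irrelevant peptide makes a useful fifth arm. Keep the intranasal regimen identical throughout.

Size each arm as n ≈ 16s²/d² for 80% power. Your standard deviation, s = 0.45, and a target log difference of d = 0.5 give thirteen mice, which you should increase to cover multiple comparisons.

Run an ANOVA on log10 titers and obtain Tukey confidence intervals for test minus adjuvant, adjuvant minus control, and test minus control. The first measures enhancement, the second measures suppression, and together they add up to the third. Express each as 10^difference.

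Keep the word "enhancement" only if the GFP peptide outperforms both adjuvant alone and the control. Should it track adjuvant alone while the control lags, write that the control suppressed the response. Should the intervals be too wide to distinguish these outcomes, say so.

At the terminal time point, assay antibodies and T cells against the irrelevant peptide, because an early negative can turn positive. Also compare GFP-specific cytokines, including IL-17, between the control and adjuvant-only arms.

Finally, map antibody binding to individual GFP peptides. Priming may strengthen recognition of your peptide and overlapping ones with no change in total titer. Mechanistic work should wait until the direction of the effect is known.

Support for control suppression is slender, and your peptide may prove inert. Do not discount the existing titers by an assumed amount. Matching adjuvant alone through the complete regimen is what would justify trusting your control.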